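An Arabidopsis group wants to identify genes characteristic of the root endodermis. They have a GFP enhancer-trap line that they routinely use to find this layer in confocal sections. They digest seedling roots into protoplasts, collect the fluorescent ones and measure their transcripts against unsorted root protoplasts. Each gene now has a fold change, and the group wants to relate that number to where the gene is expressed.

Let tissue i supply fraction fᵢ of root RNA, and let sᵢ be the fraction of that tissue passing the gate. Its share of sorted RNA is pᵢ = fᵢsᵢ/Σfⱼsⱼ. A transcript exclusive to it therefore has enrichment Eᵢ = pᵢ/fᵢ = sᵢ/Σfⱼsⱼ.

Consequently, any tissue collected as efficiently as endodermis shows equal enrichment, and each extra tissue lowers the endodermal ratio. Ranking fold changes cannot separate them, and subtracting one leaves the rest. This is why a good imaging label can sort badly, as the fly tracheal enhancer btl does by also marking midline, amnioserosa, lateral ectoderm and endoderm.

To find which tissues contribute, examine whole roots at high gain at every harvested age. Sort at several stringencies, then measure E by qPCR for endodermis, every other fluorescent tissue and a nonfluorescent one. Persistent nonfluorescent-tissue markers suggest carryover, so tighten the gate. Other markers matching endodermal enrichment call for a narrower, separately validated label. Use several markers, since expression elsewhere lowers E. Meanwhile, treat the profile as GFP-positive and locate candidates by staining.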